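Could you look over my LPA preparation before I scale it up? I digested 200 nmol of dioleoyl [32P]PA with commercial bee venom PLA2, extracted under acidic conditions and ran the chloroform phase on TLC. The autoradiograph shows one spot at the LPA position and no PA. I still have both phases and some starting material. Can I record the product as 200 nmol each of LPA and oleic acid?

Not yet. Commercial bee venom PLA2 can also produce monoolein, probably because contaminating phosphatase attacks the new LPA. The label leaves as aqueous phosphate while unlabelled monoolein stays in the chloroform, so your film would look clean either way. The evidence is qualitative, with no typical loss established, so test your lot.

1. Run a pilot time course with a no-enzyme control, counting the input and both phases.
2. Re-extract the aqueous phases with butanol to separate stray LPA from inorganic phosphate.
3. Calculate f = (digest phosphate counts − control phosphate counts) / input counts. If all PA passed through LPA, you made 200(1 − f) nmol of LPA, 200f of monoolein and 200 of oleic acid, before extraction losses.
4. Run the extract in hexane/diethyl ether/acetic acid (60:40:1) beside monoolein, diolein and oleic acid, and stain with primuline.
5. If monoolein accumulates, reduce the enzyme or digestion time, and isolate LPA by preparative TLC.

Record the amount as recovered LPA counts divided by the PA's decay-corrected specific activity. Meanwhile, label the tube "crude LPA with oleic acid and possibly monoolein".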